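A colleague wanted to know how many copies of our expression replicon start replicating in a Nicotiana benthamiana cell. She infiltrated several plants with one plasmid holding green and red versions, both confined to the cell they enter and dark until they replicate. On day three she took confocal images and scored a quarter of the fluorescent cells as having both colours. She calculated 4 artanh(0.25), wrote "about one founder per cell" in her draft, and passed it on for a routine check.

Cells acquire their colours in two stages: the replicons arrive, and then some of them found replicating lineages. A common plasmid balances the first stage, but the second can still favour one colour severalfold, for reasons that are not established. Many cells with several founders then show only the favoured colour. Her formula assumes equal shares, so its answer is only a lower bound. The draft needs these changes.

1. Rescore the images as green-only (G), red-only (R) and double (B), keeping repeats and doses apart. This matters most.

2. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). The founder mean is λ = λg + λr, and the green share is p = λg/λ. Purely as arithmetic, G = 50, R = 700 and B = 250 would match her fraction yet give λ = 2.1 and p = 0.15, doubling her answer. Taking p from total green and total red cells would understate the skew.

3. If repeats agree on λ, fit a common λ with a separate p for each. Maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), where Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr uses 1 − p in place of p.

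4. Bootstrap whole plants, and report p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)). The scarcer single-colour class sets the precision. If it is empty, there is no finite upper bound.

5. Check co-delivery with non-replicating reporters, compare against separate plasmids, and vary the inoculum tenfold. One sample always fits exactly, whereas a steady λ across conditions argues against limiting delivery.

The revised text should state that it assumes independent Poisson founders without spread, and that it gives an average of detectable lineages, which individual cells can exceed.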